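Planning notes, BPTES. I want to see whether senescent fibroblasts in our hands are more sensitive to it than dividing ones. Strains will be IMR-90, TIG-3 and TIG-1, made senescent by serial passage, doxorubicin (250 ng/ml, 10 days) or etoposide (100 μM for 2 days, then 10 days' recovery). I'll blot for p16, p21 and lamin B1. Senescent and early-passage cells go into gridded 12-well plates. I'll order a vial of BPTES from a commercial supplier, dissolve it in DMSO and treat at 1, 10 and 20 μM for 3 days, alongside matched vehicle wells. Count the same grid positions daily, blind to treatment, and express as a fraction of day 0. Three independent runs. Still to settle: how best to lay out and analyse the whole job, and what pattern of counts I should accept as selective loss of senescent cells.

Counting against day 0 measures survival only when cells neither divide nor wander much. My senescent cultures roughly meet that condition, but early-passage cells could increase roughly fourfold to eightfold in three days, hiding considerable death. They also use glutamine for growth, so BPTES may slow them without killing them. Daily counts and matched vehicle wells go a long way toward separating these outcomes, and a dead-cell dye would resolve the rest.

Could my particular vial mislead me? BPTES is a defined small molecule, typically supplied at around 95% purity or better. A few percent error is negligible across a twentyfold dose range, and both cell states receive the same stock. It would take gross degradation or a potent contaminant to change the answer, and neither is likely. I'll record the lot, aliquot the stock and check for precipitate at 20 μM.

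For each strain and run, I'll compare all three senescent states with early-passage cells, placing vehicle and the three doses in triplicate on each plate, with positions varied. I'll wash out the inducing drugs, confirm raised p16 or p21 with reduced lamin B1, and use identical fresh medium and DMSO at about 0.1%. Dividing cells must start sparse enough to remain subconfluent. I'll average fields within wells and wells within runs, then analyse log day-3/day-0 ratios for a dose-by-state interaction, with run as a block and each strain and induction method shown separately.

I'll accept selective loss if senescent counts fall progressively and dose-dependently below both day 0 and their vehicle controls, while dividing cells at the same dose hold or increase their numbers without excess death. A fall of roughly 30% or more in all three runs is a reasonable preset threshold. Flat senescent counts with slowed young cells mean growth inhibition, and losses in both mean general toxicity. If only some strains or inducers respond, I'll limit the claim to those.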